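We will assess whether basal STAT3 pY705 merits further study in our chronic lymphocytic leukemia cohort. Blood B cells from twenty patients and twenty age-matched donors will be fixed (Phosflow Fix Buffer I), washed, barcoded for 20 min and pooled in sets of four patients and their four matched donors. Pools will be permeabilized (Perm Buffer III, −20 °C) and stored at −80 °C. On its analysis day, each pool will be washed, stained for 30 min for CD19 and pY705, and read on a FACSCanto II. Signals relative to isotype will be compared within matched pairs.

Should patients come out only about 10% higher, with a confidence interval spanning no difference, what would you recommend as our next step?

I first wonder whether staining or cytometer drift between days could have buried a real difference. Such shifts can easily exceed 10%, but each patient and matched donor are permeabilized, stored, stained and acquired in the same tube. A change in staining strength or detector gain affects both and largely cancels in their ratio. To hide a substantial elevation, it would have to act selectively on patient cells within a pool, which is implausible.

I also consider how close basal pY705 may be to background. If much of the signal is nonspecific, a 10% rise in the total could represent a larger proportional rise in a very small specific signal. That limits claims of exact equality, but strong constitutive phosphorylation should still stand out, provided the antibody works. Fixation followed by methanol permeabilization suits this epitope, and a cytokine-stimulated aliquot would confirm performance if that hasn't been established. Low basal pY705 is also biologically reasonable, since it depends largely on cytokine input, whereas constitutive STAT3 phosphorylation in circulating CLL cells is characteristically on S727.

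I would report no clear elevation, give the confidence interval, and deprioritize basal pY705 in this cohort. I would enlarge the study only if the upper limit included a difference large enough to matter, and I wouldn't repeat it over batch concerns. If STAT3 remains of interest, I would put the next samples towards pS727 or cytokine-induced pY705, which are separate questions.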